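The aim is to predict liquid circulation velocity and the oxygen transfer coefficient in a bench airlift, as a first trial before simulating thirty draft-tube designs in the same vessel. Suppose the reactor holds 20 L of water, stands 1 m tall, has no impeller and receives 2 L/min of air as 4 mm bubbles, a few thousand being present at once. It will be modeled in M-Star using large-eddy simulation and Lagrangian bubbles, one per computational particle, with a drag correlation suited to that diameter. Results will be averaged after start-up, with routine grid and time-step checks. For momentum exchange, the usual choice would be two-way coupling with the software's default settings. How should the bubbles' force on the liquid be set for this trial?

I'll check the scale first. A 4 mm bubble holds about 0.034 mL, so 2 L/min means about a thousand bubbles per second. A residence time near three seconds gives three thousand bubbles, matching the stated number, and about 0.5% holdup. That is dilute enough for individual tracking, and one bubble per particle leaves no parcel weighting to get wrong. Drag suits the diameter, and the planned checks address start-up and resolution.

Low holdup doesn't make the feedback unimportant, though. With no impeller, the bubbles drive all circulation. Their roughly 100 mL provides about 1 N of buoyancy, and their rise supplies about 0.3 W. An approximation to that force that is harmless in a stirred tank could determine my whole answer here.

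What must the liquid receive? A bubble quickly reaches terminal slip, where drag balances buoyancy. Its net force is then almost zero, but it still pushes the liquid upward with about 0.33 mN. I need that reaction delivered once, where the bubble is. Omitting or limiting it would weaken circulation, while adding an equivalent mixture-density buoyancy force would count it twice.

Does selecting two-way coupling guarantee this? For this setup it should, since returning the reaction to the liquid is what two-way coupling does. A choice about its strength arises when one particle stands for many bubbles and the solver must turn one bubble's force into the group's. Here each particle is a single bubble. Whether the force is multiplied by the bubble count or by some power of that count, the factor is exactly one.

The loading gives me no reason for special treatment either. About three thousand separate forces of 0.33 mN are spread along the riser, together supplying the 1 N that drives the loop. At 0.5% holdup, crowding should be slight and the chosen drag correlation should apply. Any sensitivity to how those forces are deposited on the mesh falls within the grid and time-step checks already planned.

The thirty designs use the same vessel, so at this air flow their bubble numbers should also stay small enough for individual tracking, and the same argument will carry over.

I'll use two-way coupling with the default settings, and average the circulation velocity and oxygen transfer coefficient after start-up as proposed.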